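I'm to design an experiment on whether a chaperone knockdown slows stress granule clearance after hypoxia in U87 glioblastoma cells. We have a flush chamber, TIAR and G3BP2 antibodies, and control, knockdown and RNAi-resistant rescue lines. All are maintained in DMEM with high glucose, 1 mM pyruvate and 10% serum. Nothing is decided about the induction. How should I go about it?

Off-target knockdown is the obvious worry, but the rescue line will test for that.

Timing a disappearance requires a good starting population, and by default I'd be generating it in whatever the cells normally live in. A maintenance medium can contain something that heads off the response before it begins. With the pyruvate in ours, all three lines might start near zero, and their flat curves would suggest that the chaperone is irrelevant.

Since pyruvate can prevent hypoxic granule assembly in glioblastoma cells, I'll build its removal into the induction. One hour ahead, every dish gets a rinse and pyruvate-free, high-glucose DMEM with glutamine and 10% serum. I'll halve the volume, then give two hours below 1% oxygen, reflushing midway. That may turn most cells positive, but the evidence covers few lines, so I'll first compare it with growth medium and a 1 mM add-back, each with normoxic controls. Once the starting response is clear, I'll fix the pyruvate-free cultures at 0, 15, 30, 60 and 120 minutes after opening the chamber.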